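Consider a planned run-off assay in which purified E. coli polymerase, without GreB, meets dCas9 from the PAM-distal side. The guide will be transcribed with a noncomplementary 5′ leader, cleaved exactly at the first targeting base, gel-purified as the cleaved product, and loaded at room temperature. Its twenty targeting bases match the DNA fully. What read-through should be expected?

GreB would raise read-through substantially, but this reaction contains none.

The leader attracts attention because it lies at the end from which the guide is stripped. A free end at such a position probably helps paired strands begin to separate. Thus an unpaired 5′ extension weakens a PAM-distal block, unlike one that bridges the bubble by pairing with the displaced DNA strand.

To do either, however, the extension must still be attached during the collision. This one is cut off and purified away before loading, leaving an ordinary guide paired right to its end. Expect the usual read-through of roughly 40% of collisions. Stall the polymerase, bind dCas9, wash, chase and quench as normal, with no redesign or allowance for the leader.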